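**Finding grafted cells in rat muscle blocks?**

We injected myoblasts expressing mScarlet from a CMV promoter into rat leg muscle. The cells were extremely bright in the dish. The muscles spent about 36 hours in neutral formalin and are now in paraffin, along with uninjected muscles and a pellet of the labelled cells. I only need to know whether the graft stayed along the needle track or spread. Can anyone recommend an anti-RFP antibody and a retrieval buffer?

**Best answer**

Before buying anything, dewax a section and look for the mScarlet itself. Embedding can dim it considerably, but a cell loaded with the protein can stand out on a fraction of its original brightness. Looking takes about an hour. Staining takes two days, and hot retrieval may destroy the fluorescence you still have.

1. Cut 5 μm sections of grafted muscle, uninjected muscle and the pellet. Keep the neighbouring sections.
2. Warm the slides at about 60°C, only until the wax melts.
3. Give them two changes of xylene, 3 minutes each.
4. Pass them through 95% ethanol, 75% ethanol and distilled water, about 3 minutes each.
5. Coverslip in aqueous antifade with DAPI, without retrieval, blocking or antibodies.
6. Orient yourself by the nuclei and promptly photograph the red channel. Expose just below saturation in the brightest cells, then use identical settings on uninjected muscle.

Believe signal that follows cell outlines and is clearly brighter than equivalent structures in the control. Check the green channel too, since anything glowing in both is probably autofluorescence.

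If the result is faint, blank or doubtful, immunostain the neighbouring section. Do that also if your conclusion about spread depends on dim cells. The same pattern supports your direct image, whereas many extra stained cells mean it was undercounting. A dark, unstained area does not prove that the graft is absent.

The evidence for survival is qualitative and comes from strongly expressed mScarlet and TagGFP2 in mouse lung, where both can remain visible after two days in formalin and embedding. Muscle background may be less forgiving. Labs get mixed results, and even bright reporters such as zsGreen can go dark in paraffin. Check your processing by comparing unstained and immunostained adjacent sections of the pellet, then repeat that on a muscle known to contain graft.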